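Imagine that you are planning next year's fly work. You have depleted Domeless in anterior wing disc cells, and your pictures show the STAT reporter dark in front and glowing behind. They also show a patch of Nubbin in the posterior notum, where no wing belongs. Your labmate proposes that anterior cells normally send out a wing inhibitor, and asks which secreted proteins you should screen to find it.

Before you order any flies, ask whether that glow is normal. This pathway turns down its own ligand, Unpaired. Take away the receptor, and anterior cells go deaf while shouting louder. Their neighbours hear them and can make wing, with no missing inhibitor required.

So compare that posterior with posteriors from control larvae. Then add tailless Domeless anteriorly to catch the ligand, using a hairpin against the missing tail so that the trap survives. If posterior signalling was elevated and the extra wing now disappears, pursue Unpaired and shelve the screen.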